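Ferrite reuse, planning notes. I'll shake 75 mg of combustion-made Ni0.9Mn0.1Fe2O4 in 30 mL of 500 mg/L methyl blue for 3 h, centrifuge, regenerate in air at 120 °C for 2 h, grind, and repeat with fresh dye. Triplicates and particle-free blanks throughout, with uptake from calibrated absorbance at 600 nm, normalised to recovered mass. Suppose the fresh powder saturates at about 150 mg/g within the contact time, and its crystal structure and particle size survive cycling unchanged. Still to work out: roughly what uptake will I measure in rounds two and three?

Each round supplies 15 mg of dye to 75 mg of powder, equivalent to 200 mg/g. Fresh ferrite taking up 150 mg/g removes about 11 mg and leaves roughly 125 mg/L in solution. It therefore enters the oven saturated, and later uptake depends on how many sites the heating frees.

Regeneration by mild heating comes from practice with materials such as silica gel, zeolites and carbon loaded with water or volatile solvents. It relies on the solid surviving and the adsorbate evaporating. The ferrite meets the first condition, but methyl blue fails the second. It is a sulfonated salt of about 800 g/mol with negligible vapour pressure, and burning it off takes several hundred degrees. With no elution step, the dye has nowhere to go, and an unchanged crystal structure says nothing about whether the surface is clear.

The ferrite might catalyse some oxidation in air, but restoring most of its capacity would mean removing most of an 11 mg organic deposit in two hours at 120 °C. That is implausible, and merely bleached fragments could still occupy sites. Grinding and rearrangement of the dried layer might expose a little surface, but unchanged particle size leaves little scope for a large gain. Nor will returning to 500 mg/L add much if the powder is already on its saturation plateau.

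Expect little new uptake: as rough estimates, 0 to 30 mg/g in round two and nearer zero in round three, with the supernatant staying close to the blank. This would reflect dried, still-loaded powder. To test real reusability, elute with dilute alkali, confirm dye release after restoring the calibration pH because methyl blue fades in base, then rinse and dry. Alternatively, calcine at roughly 400 to 500 °C, checking carbon removal and surface area. Normalise to dye-free mass, since dye makes up about 13% of the loaded solid.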